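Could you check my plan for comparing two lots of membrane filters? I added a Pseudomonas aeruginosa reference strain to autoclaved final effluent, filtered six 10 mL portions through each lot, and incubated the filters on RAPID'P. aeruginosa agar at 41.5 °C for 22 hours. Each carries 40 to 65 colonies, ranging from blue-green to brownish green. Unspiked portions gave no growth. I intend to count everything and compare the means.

Your plan is sound. Counts on this agar need more care when effluent contains its living background flora. Other species can then form target-coloured colonies on the filter, and restreaking directly on the agar removes about a quarter of presumptives while sparing almost all P. aeruginosa.

Your effluent was autoclaved, and the blanks are clean. The only organism growing is the one you added, so restreaking has no false positives to remove. Brownish green is an ordinary colour for it here.

Count every colony and calculate the mean and standard deviation for each lot. Relative recovery is 100 × the new lot's mean / the current lot's mean. Because the volumes and suspension were the same, you need no further correction.

For a confidence interval, compare the log counts using Welch's method and back-transform the difference and its limits into ratios. Judge the result against your laboratory's acceptance range. Counts near 50 vary by about seven colonies through sampling alone, so six filters per lot will not resolve a very small difference.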